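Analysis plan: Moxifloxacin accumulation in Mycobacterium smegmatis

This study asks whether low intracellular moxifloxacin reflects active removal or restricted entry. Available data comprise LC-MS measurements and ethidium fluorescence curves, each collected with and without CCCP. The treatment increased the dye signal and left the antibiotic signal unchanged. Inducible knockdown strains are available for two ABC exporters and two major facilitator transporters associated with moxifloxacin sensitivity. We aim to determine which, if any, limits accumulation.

All four candidates will receive equal priority. We will record no detectable CCCP effect on moxifloxacin, since a dose sufficient for ethidium may miss another compound's proton-driven export. How widely this happens is unknown.

The primary outcome will be R = A(depleted) / A(undepleted), where A = pellet signal / (initial medium signal × optical density) and both signals are normalized to an internal standard. Following 18–24 hours of depletion, half of every culture will undergo one hour in 4% paraformaldehyde to stop transport. Because fixation alters baseline uptake, live and fixed ratios will be estimated separately and compared across biological replicates.

Elevation in live cells alone will suggest efflux. Elevation in both will suggest increased permeability, with additional efflux possible. Unchanged ratios will not exclude redundant pumps.

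Interpretation requires unaffected non-targeting controls and successful ethidium checks: 2% fixative must eliminate the CCCP response but retain a known wall defect's signal. Metabolism-dependent uptake or breakdown would undermine the comparison.

We will attribute an effect to transporter activity only if guide-resistant active protein lowers accumulation and similarly expressed inactive protein does not.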